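Dear student,

If honeybees trained on a perfume of three odours reach for sugar equally often at each, it is tempting to say that they learnt all three equally. Dilute the odours well below training strength, though, and one may clearly win. At full strength, even a poor memory probably sets off the reflex. A yes-or-no answer stops telling you about strength once the threshold is passed, which brings me to your project.

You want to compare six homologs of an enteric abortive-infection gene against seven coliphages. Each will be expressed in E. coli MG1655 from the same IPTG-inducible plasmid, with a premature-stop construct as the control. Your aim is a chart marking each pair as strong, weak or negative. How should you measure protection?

The customary plaque count asks each phage a yes-or-no question too. A phage with a much smaller brood probably still answers yes, so your chart could show too many weak and negative pairs. Dilution helps with the bees, but won't help you, since each plaque already starts from one particle. You need to count offspring.

Plating can understate defense, while multiplication in liquid can give stronger and steadier effects, at least in one gene family. Measure it for all 42 pairs, however well your plates agree. After checking that induction doesn't slow growth, infect equally dense cultures at 0.001 to 0.01 phage per cell. Allow about three hours, adjusted for hundredfold control amplification short of a plateau. Remove cells and titer on a defense-free strain. Chart log10(control titer/defended titer) from three biological replicates beside the plating efficiencies, and compare homologs within each phage.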